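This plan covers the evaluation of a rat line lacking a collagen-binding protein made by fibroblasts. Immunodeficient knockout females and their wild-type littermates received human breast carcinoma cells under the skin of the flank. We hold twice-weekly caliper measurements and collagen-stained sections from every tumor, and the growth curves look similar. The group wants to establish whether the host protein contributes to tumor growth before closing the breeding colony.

The existing curves address the flank alone. In mice, a host stromal gene can affect fat pad tumors without detectably affecting subcutaneous ones, while strain differences can show the opposite pattern with the same cells. We will therefore cross genotype with site before deciding about the colony. The evidence is narrow and may not transfer to rats, so this design tests it directly.

1. We will pilot both sites to establish engraftment, timing and variance, then choose group sizes to detect a genotype-by-site interaction. The mouse starting dose is 2.5 million cells in 100 µL of phosphate-buffered saline, which may need adjusting for rats.
2. We will randomize females within each genotype to flank or mammary fat pad, matching age, cell preparation and dose. Both arms will run together, because reusing the old flank data would confound site with batch. We will omit Matrigel unless engraftment requires it, since added matrix might conceal a stromal defect.
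3. We will measure for four weeks and calculate volume as length × width²/2. The main comparison is provisionally set for day 21. Mouse tumors tend to ulcerate and become necrotic above roughly 500 mm³, and the pilot will establish a suitable window in rats.
4. We will fit log volume to genotype, site, time and their interactions, with rat as a random effect. We will test genotype-by-site directly and report knockout-to-control ratios with confidence intervals at each site. Collagen images will be nested within tumors, and collagen differences will be treated as associations.
5. We will check that our cells and procedures can reveal a host effect. Lacking an established rat control, we will compare flank growth in NOD and C57BL/6 Rag1-null mice, recognizing that this cannot establish sensitivity in rats.

If growth is equal at one site, we will state that the genotypes are interchangeable for tumor size only at that site, dose and time.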